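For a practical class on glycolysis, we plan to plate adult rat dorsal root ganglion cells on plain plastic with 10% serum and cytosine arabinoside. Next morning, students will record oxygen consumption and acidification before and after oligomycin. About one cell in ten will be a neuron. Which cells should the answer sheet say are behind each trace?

Each trace pools cells that differ enormously in volume. In such a pool, abundance is a poor guide to output, because output per cell can differ by more than the counts do. The tempting answer, that neurons respire while the plentiful glia make much of the acid, would have your students crediting glia with too much.

Expect both traces to be mostly neuronal, without any purification. After one night, the other cells can contribute very little even to acidification, probably because the neurons dwarf them.

Support for this is slim, so let the class test it. Shortly after plating, flush sister wells several times with medium to remove the loosely attached neurons. Run them with the mixed wells, using the same injections, then stain to check that plenty of other cells remain. Have students correct for any non-neuronal cells lost and calculate that population's share of each trace, before and after oligomycin.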